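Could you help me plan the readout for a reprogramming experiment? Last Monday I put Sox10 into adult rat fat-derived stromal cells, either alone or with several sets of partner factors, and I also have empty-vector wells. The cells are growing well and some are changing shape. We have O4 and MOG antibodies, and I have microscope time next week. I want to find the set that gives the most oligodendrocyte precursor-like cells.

Order an antibody to myelin-associated glycoprotein (MAG) and rebook for about weeks four and six, because conversion takes at least three to four weeks. Sox10 alone causes growth and O4 staining without full conversion, while MOG, MBP, CNPase and O1 predate treatment. MAG is initially absent and appears early here.

Threshold on your empty-vector wells, then rank whole wells by 100 × small-bodied, branched, MAG-positive cells / intact nuclei, relative to Sox10 alone. This rests on one laboratory's evidence, so verify that MAG stays rare in both controls.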